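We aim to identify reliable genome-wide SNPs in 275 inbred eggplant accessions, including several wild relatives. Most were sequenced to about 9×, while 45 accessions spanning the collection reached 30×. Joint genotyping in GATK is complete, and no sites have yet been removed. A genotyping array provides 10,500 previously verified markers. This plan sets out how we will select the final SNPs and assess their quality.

We will use variant quality score recalibration (VQSR), after removing markers that are poorly called in our data. This removal is the essential step. Array verification establishes that a variant exists, whereas VQSR learns from how our reads measure it. Using every marker could teach the model to accept mapping errors and strand bias. A 99.9% tranche would also lower the cutoff to preserve those markers, admitting many likely false SNPs even if clean training sites were added.

1. We will extract the array positions from the raw joint calls with their annotations intact.
2. We will delete markers with QD < 2, FS > 60, MQ < 40 or SOR > 3, confirm that these limits suit our distributions, and record how many survive.
3. Only survivors will enter VariantRecalibrator as training and truth. Their prior will be 13, from Q = −10 log10(1 − p) with p = 0.95.
4. We will recalibrate the entire raw SNP set using DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff, and apply the model at 99.9% sensitivity.
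5. We will produce two comparison sets, one by hard filtering alone and one by VQSR with the full marker list. SNPs shared by all three sets will be excluded from the comparison because they conceal differences.
6. We will build a benchmark from the 45 deep accessions, requiring hard-filtered SNPs with no missing calls, a minor allele count of at least two and heterozygosity no greater than 20%.
7. We will compare each set's remaining SNPs with the benchmark by principal component clustering and linkage disequilibrium decay. Diffuse clusters or faster decay will prompt us to try stricter tranches.

The evidence behind this procedure is narrow and indirect, and our benchmark itself depends on hard filtering. We will use the same prior in both VQSR runs to isolate the effect of cleaning. If too few trusted markers survive, or the accessions prove extremely divergent, plain hard filtering remains a reasonable choice.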